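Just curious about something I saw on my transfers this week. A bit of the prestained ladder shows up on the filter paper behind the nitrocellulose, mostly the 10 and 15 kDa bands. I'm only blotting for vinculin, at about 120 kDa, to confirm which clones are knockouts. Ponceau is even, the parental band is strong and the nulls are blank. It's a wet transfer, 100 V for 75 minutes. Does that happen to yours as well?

That's very common, and nothing is wrong with your transfer. Small proteins leave the gel first and are held less well by nitrocellulose, so some pass through while the larger ones are still moving across. You just notice it with the ladder because it's coloured.

A wet transfer at 100 V for 75 minutes suits vinculin, and the even Ponceau and strong parental band show that it's working. Losing some 10 and 15 kDa marker has no bearing on your knockout calls, so keep your settings.

It would only matter if you later blotted for something below about 20 kDa. In that case, use a 0.2 µm membrane, keep 20% methanol in the buffer and shorten the transfer to 30 to 45 minutes.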